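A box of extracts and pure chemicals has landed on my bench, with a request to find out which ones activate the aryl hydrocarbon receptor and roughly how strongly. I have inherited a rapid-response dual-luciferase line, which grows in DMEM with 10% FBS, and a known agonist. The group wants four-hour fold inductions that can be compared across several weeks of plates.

If I rush and dose in growth medium, I could call real agonists negative and mistake a shifting baseline for differences between samples. DMEM can switch on this reporter to a few hundred times the PBS level, and wrapping the bottle in foil will not prevent it. FBS might take away a third of that background one week and almost all of it the next. My main job is to get the medium off during exposure.

I will seed normally the day before. Treatments will go into warm PBS without calcium or magnesium, at doses that a pilot series shows are neither toxic nor saturating. Every well gets the same solvents, say 10% water and 0.1% DMSO. I need at least triplicates of vehicle, samples and agonist, both alone and with the antagonist CH-223191 at 10 µM.

On the day, I will empty the 96-well plate, rinse gently with PBS, add 100 µL per well, and leave it for four hours at 37°C. Cells can lift without calcium, so I must look before aspirating and lysing. My result is each well's firefly/Renilla ratio over the mean ratio for vehicle in that fluid. A drop with antagonist points to the receptor, though leftover signal would not rule it out.

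Would the order hold in another fluid? It could flip, so I will redo the important comparisons in pure adult human serum and label both sets. Hits get a CYP1A1 mRNA check. Protein measurements and longer exposures belong in serum, since PBS offers no nutrients and may yield no detectable CYP1A1 protein.

Support for all this is thin and comes from carcinoma lines. I will track vehicle in PBS, human serum and medium over several days, wanting a low, stable reading that antagonist hardly changes. Close rankings and activity in people will remain open questions.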